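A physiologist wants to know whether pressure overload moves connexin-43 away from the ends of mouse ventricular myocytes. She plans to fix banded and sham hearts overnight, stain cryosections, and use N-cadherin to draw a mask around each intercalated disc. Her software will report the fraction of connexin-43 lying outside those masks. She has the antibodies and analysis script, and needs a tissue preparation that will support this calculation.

The outside fraction equals 1 − (connexin-43 within masks ÷ total connexin-43). Each missed disc therefore turns correctly placed protein into apparently displaced protein.

A disc is detected when its peak rises above neighboring valleys. That peak comes from antibody bound to accessible epitopes, so the mask ultimately depends on fixation.

Overnight paraformaldehyde (PFA) leaves weak disc contrast. Glyoxal improves it, probably through lighter crosslinking. However, the acetic acid in cell and brain recipes can reduce cardiac N-cadherin contrast severalfold even below 1%, bringing the missed discs back.

It follows that she should begin with glyoxal alone in PBS, omitting acid and ethanol. Stock volume equals final volume × 3 ÷ stock percentage, so 100 mL requires 7.5 mL of 40% stock and 92.5 mL PBS. She should perfuse with PBS, then fixative, and immerse overnight at 4°C.

Support is thin, especially for connexin-43, so she should first compare peak-to-valley ratios against 15-minute and overnight PFA. Masks should extend slightly beyond N-cadherin, because connexin-43 normally sits beside it.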